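Dear colleague,

Maleimide labelling is meant to put one dye on one cysteine in a protein. When that site is blocked, prolonged incubation labels amines instead, and the wrong probe can still respond convincingly in an assay.

Likewise, an enzyme supplied to phosphorylate a peptide for crystallography probably sometimes modifies its linker, which then occupies the binding site and is mistaken for the peptide. Both steps make believable impostors. Now to your plan.

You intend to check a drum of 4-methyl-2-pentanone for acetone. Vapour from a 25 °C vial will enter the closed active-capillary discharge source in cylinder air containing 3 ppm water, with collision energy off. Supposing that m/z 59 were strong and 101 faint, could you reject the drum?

You too rely on reactive conditions doing exactly one thing, when they can create the very species being sought. Your discharge stands where the dye or enzyme stood, and 59 could be a fragment impersonating protonated acetone. You might condemn good solvent.

In such dry air, proton transfer can prevail over NO⁺ addition. The donor at m/z 29, probably N₂H⁺, fragments small ketones almost completely, so ordinary scans resemble collision spectra of the protonated molecules. Branched ketones can yield 59.

Run a certified pure standard first. Then bubble three quarters of the flow through pure water, allow at least eight minutes, and compare standard and drum. Suspect acetone only if the drum shows excess 59 under those conditions.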